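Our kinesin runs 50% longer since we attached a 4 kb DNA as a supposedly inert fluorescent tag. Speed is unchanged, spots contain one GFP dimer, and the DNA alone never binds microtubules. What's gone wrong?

Probably nothing is broken. A 4 kb DNA slows the motor's diffusion roughly tenfold, so after detaching it is more likely to rebind before escaping. Consecutive runs then merge at unchanged speed, without the DNA ever binding.

The other candidate is tracking, since a brighter DNA label outlasts GFP. Check that first by comparing tagged and untagged motors in the GFP channel with identical settings. If the gap disappears, your original runs were cut short by bleaching or lost spots.

If it persists, cut the DNA to a short stub with a restriction enzyme, alongside a mock digest. Runs should shorten again. Adding 50 mM KCl should also narrow the gap by suppressing rebinding.

For intrinsic run lengths, use a 20 to 40 bp labelled duplex or a SNAP dye.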